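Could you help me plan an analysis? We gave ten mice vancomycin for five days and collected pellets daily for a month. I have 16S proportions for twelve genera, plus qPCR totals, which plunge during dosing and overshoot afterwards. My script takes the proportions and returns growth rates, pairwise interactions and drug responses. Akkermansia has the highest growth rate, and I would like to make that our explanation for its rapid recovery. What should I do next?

Hold that claim until you have divided all the totals by their overall mean and computed the variance. A value near or above 1 warns that relative growth rates may bear no resemblance to absolute ones. Load multiplies only the interactions in Lotka-Volterra dynamics, yet those generally fare reasonably well, and drug responses fare best. This pattern has little data behind it, especially far above 1, so test it in your mice.

1. Smooth the proportions as (p + 0.001)/1.012, and multiply by scaled load to get abundances.
2. Take as reference the always-present genus whose Δlog p/Δt varies least.
3. Regress daily log-ratio changes on preceding proportions and dosing. Separately, regress daily log-abundance changes on preceding abundances and dosing. Use ridge, tuning each parameter class's penalty on held-out mice.
4. Subtract the reference's coefficients from the absolute fit, then correlate growth, interactions and drug responses separately between fits.

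If the variance is high, build the paper around vancomycin responses and the stronger interactions. Accurate forecasts would not rescue the Akkermansia claim, because composition can be predicted well with unreliable growth rates.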